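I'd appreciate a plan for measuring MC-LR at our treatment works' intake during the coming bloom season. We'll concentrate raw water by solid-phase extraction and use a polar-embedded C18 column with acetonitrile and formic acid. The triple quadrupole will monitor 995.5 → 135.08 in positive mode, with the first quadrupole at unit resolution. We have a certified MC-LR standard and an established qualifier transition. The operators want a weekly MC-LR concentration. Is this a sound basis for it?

Yes, it is. With this column and the 135.08 fragment, the interference that comes to mind is from dmAdda variants, which lack a methyl on the Adda backbone. In samples that contain them, they overlap [D-Asp3]MC-LR and share its 981.5 precursor, so they are counted as that congener. Anyone measuring it needs to compare real extracts with a standard for 553.3, 361.2 and 585.3.

Your precursor, however, is 995.5, isolated at unit resolution. Those variants are 14 Da lighter, so the first quadrupole rejects them before fragmentation. They cannot add to your transition, wherever they elute. I would run the assay in the normal way.

1. Prepare a calibration series from the certified MC-LR, spanning the concentrations you expect in the final extracts. Verify the quantitation limit against what the operators need to know.

2. Record the volume of water extracted and the final extract volume. Use your established cell-lysis step beforehand if the result is to include both cell-bound and dissolved MC-LR.

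3. Take a blank and a spiked intake sample through the whole preparation. These show contamination and recovery, and your usual matrix check will show ion suppression.

4. Run the calibrants, controls and samples together, with a check standard during the sequence to follow drift.

5. Identify MC-LR by retention time and your established qualifier, using the laboratory's existing tolerances.

6. Integrate 995.5 → 135.08 and read the extract concentration from the curve. Dilute and reinject anything above the calibrated range.

7. Multiply that concentration by the final extract volume and any dilution factor, then divide by the volume of water extracted.

This job needs no extra dmAdda channels, replacement quantifier or summed-isomer wording on account of those variants. Once your routine controls pass, send the operators the result as MC-LR.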